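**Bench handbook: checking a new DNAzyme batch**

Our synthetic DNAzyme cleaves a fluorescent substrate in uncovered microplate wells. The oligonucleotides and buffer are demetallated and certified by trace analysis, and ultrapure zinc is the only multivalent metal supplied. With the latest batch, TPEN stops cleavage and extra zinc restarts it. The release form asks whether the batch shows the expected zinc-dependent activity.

TPEN binds copper as well as zinc, and in air it can capture firmly bound Cu(I) by trapping it as Cu(II). Because zinc loading also prevents that capture, rescue is ambiguous in cells, where permeant, Cu(I)-selective PSP-2 and its copper-loaded form should be run alongside TPEN. This assay contains no copper or other competing metal, so the standard check is sufficient.

1. Attach the trace analysis to the batch record, because the defined composition is what identifies the metal being removed.
2. Measure the initial cleavage rate with zinc and vehicle, subtracting a substrate-only blank. This establishes the reference activity.
3. Add TPEN in excess over zinc to matched wells. Cleavage should stop because the only available cofactor has been sequestered.
4. Add enough zinc to fill the TPEN and restore the working concentration, keeping pH constant. Recovery shows that the DNA remains functional.
5. Record the batch as zinc-dependent if inhibition and recovery repeat across wells. Copper chelator controls are unnecessary, since there is no copper for them to remove.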